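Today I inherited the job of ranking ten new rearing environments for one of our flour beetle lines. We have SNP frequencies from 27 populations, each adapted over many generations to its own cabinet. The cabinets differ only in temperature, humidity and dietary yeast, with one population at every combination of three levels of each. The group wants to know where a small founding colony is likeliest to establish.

A quick ranking by environmental distance would wrongly assume that all three conditions matter equally, so I want a geometric genomic offset. Should I estimate their effects separately? That helps when few populations must disentangle correlated predictors. Our cabinets cover every combination equally, however, so the predictors are uncorrelated and that problem is absent.

I will fit the usual joint latent factor mixed model to the three standardized variables. Its effect matrix B, covering L SNPs, gives dᵀBᵀBd/L for each scaled change d from the home cabinet. The smallest offset ranks first.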